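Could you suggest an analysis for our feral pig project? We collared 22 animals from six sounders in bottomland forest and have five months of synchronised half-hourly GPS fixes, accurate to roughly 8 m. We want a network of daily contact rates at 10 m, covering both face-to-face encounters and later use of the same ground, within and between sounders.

Build the network twice, from raw fixes and from interpolated tracks. Fixes miss short encounters between sounders, but smoothing pigs individually can pull companions apart, sometimes removing more contact than it adds.

Fit each pig a continuous-time movement model, predict every minute, and compare displacements from the fixes with 10 m. Give positions within that distance a weight of one if simultaneous. For indirect contact, use exp(−lag/T) separately in each direction, where T is the deposit's mean persistence.

Collapse to half-hour windows before calculating daily rates. Even if one close minute qualifies a window, observed contacts can disappear, because a predicted gap can last throughout it.

Then compare every pair with its raw rate, counting new, vanished, stronger and weaker links within and between sounders. Examine predicted distances at observed contacts. Use interpolation to locate rare links, and publish both rates where sounder-mates decline.

Finally, try 5 and 15 m and alternative fits. Accuracy for cohesive groups is unestablished, so measure missed and false contacts by thinning simulated tracks of pigs travelling together.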